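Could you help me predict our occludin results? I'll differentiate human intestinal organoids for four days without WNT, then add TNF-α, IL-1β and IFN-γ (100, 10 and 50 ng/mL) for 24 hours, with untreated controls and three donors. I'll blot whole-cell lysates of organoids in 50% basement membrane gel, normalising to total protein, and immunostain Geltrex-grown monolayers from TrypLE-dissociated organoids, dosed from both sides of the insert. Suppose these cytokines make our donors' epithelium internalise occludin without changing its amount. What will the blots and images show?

The blots should show about the same amount of occludin with and without cytokines, while the images should show it moving away from the junctions. Control monolayers will have a crisp, continuous outline around each cell. Treated ones will have fainter or broken outlines and more cytoplasmic puncta. All three donors should shift in this direction, though probably by different amounts.

A whole-cell lysate pools junctional and internalised occludin, so moving protein between those compartments leaves the band unchanged. Staining fixed, permeabilised cells preserves its location, which is why it reveals the effect.

Could growing the cells flat change their response enough to make the two readouts hard to combine? That would require one format to miss the stimulus or respond in a fundamentally different way. Here, both contain epithelium from the same donors, and cytokines reach the basolateral receptors in both, through the gel or from beneath the insert. The strength of the response may differ, but that would not alter the pattern. Together, the results would indicate occludin redistribution without net loss.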